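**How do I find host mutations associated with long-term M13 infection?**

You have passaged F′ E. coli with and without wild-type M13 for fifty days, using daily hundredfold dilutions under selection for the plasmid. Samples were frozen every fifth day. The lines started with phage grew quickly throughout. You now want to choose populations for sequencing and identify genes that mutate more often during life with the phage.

Mutations accumulate under the conditions a line actually experiences, which may differ from its label. M13 can drop out of most lines within weeks, probably through imperfect inheritance, even with F′ selected. Growth may stay fast afterward, so your comparison could largely reflect adaptation to the medium.

Establish each line's infection history before sequencing. Revive the endpoints and archives, including controls, and spot 2 µl of each culture's filtrate on 0.7% agar seeded with susceptible ancestor. Check negatives by PCR for residual phage genomes. Compare continuously producing lines with clean controls, and analyze the others separately. A positive spot does not mean that every cell was infected.

If too few lines qualify, repeat the evolution with roughly 1% uninfected ancestor added daily. Grow it overnight from frozen stock, dilute it 1:100, and combine 2 µl with 2 µl of evolving culture and 196 µl of medium, correcting for unequal culture densities. Give both arms this supplement, because incoming ancestral cells affect mutation frequencies. Repeat the spot test every five transfers and before extracting DNA.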